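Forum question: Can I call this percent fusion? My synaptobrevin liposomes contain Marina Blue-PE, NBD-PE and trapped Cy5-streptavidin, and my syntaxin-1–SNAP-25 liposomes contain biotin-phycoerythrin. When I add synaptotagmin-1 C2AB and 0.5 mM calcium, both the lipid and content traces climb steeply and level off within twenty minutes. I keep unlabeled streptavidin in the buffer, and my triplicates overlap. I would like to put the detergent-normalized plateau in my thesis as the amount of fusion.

Best answer: Not yet. With C2AB, both signals can be much weaker when the probes trade places, which neither triplicates nor external streptavidin can reveal. Make syntaxin-1–SNAP-25 liposomes with the lipid dyes and Cy5-streptavidin, and synaptobrevin liposomes with biotin-phycoerythrin. Match them to your original batches in lipid concentration, protein incorporation, size and probe spectra. Run both pairs together, across independent preparations, and report them separately. If they differ beyond preparation variability, neither plateau, nor their average, measures the extent of fusion. If they agree, calibrate the signals before quoting a percentage.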